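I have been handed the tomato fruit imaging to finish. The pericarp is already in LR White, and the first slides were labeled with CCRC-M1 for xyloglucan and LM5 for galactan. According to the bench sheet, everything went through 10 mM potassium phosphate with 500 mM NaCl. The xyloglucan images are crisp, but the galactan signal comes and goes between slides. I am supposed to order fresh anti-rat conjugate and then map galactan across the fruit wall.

Before ordering, I should test that buffer. It suits mouse CCRC antibodies, but so much salt can make rat LM antibodies bind erratically, which would look just like a failing conjugate. I will label adjacent sections with LM5, using 100 mM NaCl for every wash and the secondary dilution on one slide and 500 mM on another. Both need known positive tissue, no-primary controls and identical exposures. If specific signal returns at 100 mM, I will redo the galactan slides that way. If the positive tissue stays dim in both, I will check the antibodies.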